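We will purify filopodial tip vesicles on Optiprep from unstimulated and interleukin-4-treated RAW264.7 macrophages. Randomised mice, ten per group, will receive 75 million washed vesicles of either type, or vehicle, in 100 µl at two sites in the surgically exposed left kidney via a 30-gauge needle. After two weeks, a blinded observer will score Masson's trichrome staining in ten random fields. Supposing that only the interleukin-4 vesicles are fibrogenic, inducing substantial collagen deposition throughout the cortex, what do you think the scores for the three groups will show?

The injection volume stands out, since 100 µl is a lot for a mouse kidney of roughly 150–200 µl. Some will probably leak, and pressure and needle injury will leave trichrome-positive scars. Could these hide the effect? They would have to involve much of the cortex, whereas scarring should be concentrated around the two tracks. All three groups receive the same insult, and ten random fields will mostly sample tissue away from it. Substantial collagen throughout the cortex should therefore stand well above this background. I expect clearly higher scores with interleukin-4 vesicles, and similarly low scores with unstimulated vesicles and vehicle, with occasional scarred fields in every group.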